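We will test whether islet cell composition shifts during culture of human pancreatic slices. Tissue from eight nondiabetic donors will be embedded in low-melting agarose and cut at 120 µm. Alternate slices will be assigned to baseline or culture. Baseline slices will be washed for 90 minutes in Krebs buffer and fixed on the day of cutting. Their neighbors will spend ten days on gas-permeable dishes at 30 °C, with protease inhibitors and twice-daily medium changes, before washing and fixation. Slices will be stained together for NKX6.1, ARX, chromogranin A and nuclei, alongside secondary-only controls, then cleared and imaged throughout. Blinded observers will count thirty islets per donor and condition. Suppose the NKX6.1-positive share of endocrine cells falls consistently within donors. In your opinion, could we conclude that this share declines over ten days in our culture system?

In freshly fixed pancreas, NKX6.1 is a good stand-in for beta cell identity. Cultured tissue is less straightforward, because stressed beta cells can lose the protein while remaining alive. A falling count could therefore reflect death, reduced expression or conversion to another identity. This would matter for a claim that beta cells had disappeared, but the proposed conclusion concerns only the NKX6.1-positive share, which declines under any of those explanations.

The baseline deserves attention because freshly cut slices carry damaged surface cells and may still be recovering from ischemia. Yet a temporary suppression of NKX6.1 on the day of cutting would tend to hide a later fall. Preferential loss of injured beta cells over the following days would be a real change within this culture system. Alternating adjacent slices within each donor also protects against regional differences in islet composition.

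A staining artifact is another possibility, since slices can compact during culture and alter antibody access. Staining both conditions together, clearing them and imaging their full 120 µm depth reduce that risk, while ARX provides a second nuclear antigen that would expose a general penetration failure. Secondary-only controls cover changes in autofluorescence. Digestion by acinar enzymes is limited by the inhibitors and frequent medium changes, and any antigen loss during storage of baseline slices would again work against the observed direction.

The denominator could also shift if degranulated beta cells lost detectable chromogranin A. However, degranulation usually weakens this staining without abolishing it, and NKX6.1-positive nuclei in chromogranin-negative cells would be visible in the same images. Culture at 30 °C might itself affect expression, but temperature is part of the system named in the claim.

With fairly high confidence, a consistent fall within donors would support the conclusion that the NKX6.1-positive share of endocrine cells declines over ten days under these conditions. The risk that sampling or staining alone would produce it appears small, so the study can go ahead as planned, with the conclusion worded as proposed.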